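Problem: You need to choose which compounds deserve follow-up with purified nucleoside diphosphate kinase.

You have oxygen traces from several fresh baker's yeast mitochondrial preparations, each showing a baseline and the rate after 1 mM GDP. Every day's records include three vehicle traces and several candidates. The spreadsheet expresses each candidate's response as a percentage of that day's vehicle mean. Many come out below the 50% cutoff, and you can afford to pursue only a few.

The first GDP increment from a fresh preparation can be about five times those that follow. Stimulation falls from roughly 2.3-fold to roughly 1.25-fold and then holds for hours. If that trace is among your three controls, an inactive candidate scores a little over 40% of vehicle and makes the shortlist. Random ordering cannot remove this within a preparation.

Sort your records by run order and set aside each day's first GDP trace. Rescore candidates bracketed by stable vehicle responses, and repeat the others as follows.

1. Use 2 mM ATP, 2 mM magnesium and 10 mM phosphate, adding 5 mM succinate after the ATP. Omit phosphorylation inhibitors.
2. Obtain one untreated GDP trace for separate reporting. Note the time since isolation for every run.
3. After 15–30 minutes, repeat vehicle until two consecutive increments (GDP rate minus own baseline) agree within normal repeatability. Do not rely on waiting alone.
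4. Interleave candidates and vehicle in balanced order. Set replication from the plateau's scatter, since increments may be only about 50 nmol O/min/mg.
5. Confirm the plateau with a final vehicle trace.
6. Rank candidates by 100 × mean candidate increment / mean interleaved vehicle increment.

A small response need not mean damaged mitochondria. On the plateau, adding 1 mM ADP after GDP should bring respiration to about twice baseline. Oligomycin or carboxyatractyloside should abolish GDP stimulation, but use them last, because carryover can imitate the drop.

To rank effects on the large initial response, use one first trace per preparation at a matched time after isolation.

These expectations come from one laboratory and one wild-type strain at 1 mM GDP, so check other systems with serial controls. They do not apply without the kinase or with phosphorylation blocked, where GDP may lower respiration by 10–15%.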